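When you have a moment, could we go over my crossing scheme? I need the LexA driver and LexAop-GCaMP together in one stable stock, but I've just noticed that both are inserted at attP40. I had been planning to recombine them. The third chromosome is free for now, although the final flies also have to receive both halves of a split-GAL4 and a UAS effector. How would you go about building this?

I'd swap the reporter for a LexAop-GCaMP at another site, since two insertions at attP40 are allelic and can't be recombined onto one chromosome.

Check the split-GAL4 before choosing. Usually the AD is at attP40 and the DBD at attP2, in which case I'd build:

- Stock A: LexA (attP40)/CyO; LexAop-GCaMP (VK00005)/TM6B, with the UAS effector on the X, or recombined onto the third from attP2.
- Stock B: AD (attP40); DBD (attP2), your split stock unchanged.

Cross A virgins to B males and select against the balancers. Using A mothers gets an X-linked effector into both sexes. VK00005 and attP2 are both on 3L and fairly close, so if you recombine them, do it in females, screen generously, and confirm candidates by PCR.

To keep the third free, use LexAop-GCaMP at su(Hw)attP5 and recombine it with the driver on the second. The effector then goes on the third alone. Allow two to three months for either build.

Both schemes put LexA opposite the AD at attP40, where transvection can cause unintended expression, so check both patterns in the final genotype. Homozygosity at attP40 can also have neural phenotypes, so match your controls, ideally with an empty split-GAL4.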